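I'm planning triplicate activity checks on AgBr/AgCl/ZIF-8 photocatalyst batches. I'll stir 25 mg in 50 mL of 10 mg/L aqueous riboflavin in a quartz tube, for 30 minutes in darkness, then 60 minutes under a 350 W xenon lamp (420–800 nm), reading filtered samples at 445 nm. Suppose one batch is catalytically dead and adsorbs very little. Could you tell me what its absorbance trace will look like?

I first ask what this assay assumes. Dye-bleaching tests work best with compounds that are fairly stable under the lamp alone, so that colour loss can be credited to the catalyst. Riboflavin lacks that property. Its 445 nm band lies inside your lamp's output, and once excited it cleaves its own ribityl side chain, giving mainly lumichrome near neutral pH, which barely absorbs at 445 nm.

Would that be enough to matter? You have only about 1.3 µmol of riboflavin. Roughly, absorbing a few tens of milliwatts of blue light supplies hundreds of micromoles of photons per hour, so even a quantum yield below 1% could consume much of it. Shading by the powder would slow this, but is unlikely to stop it.

I therefore expect the dead batch to hold nearly flat in darkness, at about 0.33 in a 1 cm cell, then fall substantially under illumination, plausibly by half or more within the hour, depending on irradiance and pH. It could easily pass as active. I'd run a catalyst-free illuminated blank, ideally also one with inert powder of similar turbidity, and credit only the rate above that background. If photolysis dominates, I'd switch to a colourless substrate such as phenol.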